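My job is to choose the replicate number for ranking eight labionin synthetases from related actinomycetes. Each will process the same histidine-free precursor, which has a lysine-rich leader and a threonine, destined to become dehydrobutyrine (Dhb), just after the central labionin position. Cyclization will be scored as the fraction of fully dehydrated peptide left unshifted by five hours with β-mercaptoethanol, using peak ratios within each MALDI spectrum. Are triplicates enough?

Spot-to-spot intensity varies in MALDI, but ratios within a spectrum largely take care of that. I am less comfortable with a score that assumes ring formation only removes reactive sites. Closing a ring can also twist a surviving group into a more reactive shape, so success may generate the signal assigned to failure.

Here cyclization consumes dehydroalanine but could switch on the Dhb. An excellent enzyme would then score poorly, and replication would only make the wrong score more precise.

Labionin can activate Dhb at this position enough for over 70% to react in five hours, when the linear form does not react detectably. Distortion is probably responsible. That is known for one scaffold, so I need to check ours before fixing numbers.

I'll verify labionin in one purified product by hydrolysis, derivatisation and LC-MS, then expose 10 µM to 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. If a single +78.01 Da adduct builds from one to five hours, I'll rank the enzymes by hydrolysate labionin instead, and set replicates from that assay's scatter.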